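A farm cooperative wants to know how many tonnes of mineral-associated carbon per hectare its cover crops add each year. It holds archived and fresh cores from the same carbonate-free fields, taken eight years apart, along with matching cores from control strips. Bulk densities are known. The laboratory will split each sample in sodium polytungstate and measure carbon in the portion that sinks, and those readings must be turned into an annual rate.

The rate is a small difference between large stocks, so begin with what each stock contains. For a dry sample of mass M, a heavy fraction of mass W and a reading x in g/kg, the pool is P = xW/M. For an equivalent soil mass of T tonnes per hectare, the stock is PT/1000. The field's rate is therefore T(P₂ − P₁)/(1000 × 8), and subtracting the control rate gives the cover crop effect.

Washing the sodium-saturated pellets releases organic matter and replaces each P with P − L. The rate then carries an error of −T(L₂ − L₁)/(1000 × 8). Three washes make L roughly a tenth of total soil carbon, and L tends to rise with carbon content. Identical washing can therefore hide part of a real gain.

Avoid L by drying the aspirated pellets unwashed at about 50 °C. Take W with the salt in it, and grind the whole fraction before measuring x. Salt then raises W and lowers x by the same factor, provided that analysis of the reagent shows negligible C and N. Check summed pools against bulk carbon at both dates before calculating the rate.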